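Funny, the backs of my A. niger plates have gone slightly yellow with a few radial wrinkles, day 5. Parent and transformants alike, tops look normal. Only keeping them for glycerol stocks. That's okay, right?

Yes, that's fine. A pale yellow reverse and radial wrinkles are normal for A. niger by day 5, especially on rich medium, and the parent doing the same suggests it has nothing to do with your transformation.

Go ahead once the tops are well covered in black conidia. Harvest in sterile saline with about 0.05% Tween 80, add glycerol to 20 to 25% final, and freeze at -80 °C. Make two or three vials per strain so that one stays untouched as a master.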